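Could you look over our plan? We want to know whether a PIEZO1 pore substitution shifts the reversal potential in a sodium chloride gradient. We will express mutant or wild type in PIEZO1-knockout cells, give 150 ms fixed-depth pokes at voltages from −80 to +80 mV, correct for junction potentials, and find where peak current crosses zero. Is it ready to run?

Native PIEZO1 would be the usual concern, but your knockout host removes it.

You are also holding a deformation constant in something soft. Force then ebbs, and a response may decline for that reason alone. With PIEZO1, this probably closes channels by deactivation, letting an inactivation mutant decay like wild type. Labs report mixed results, so anyone drawing conclusions about inactivation should check by pressure clamp, even after a normal poke result.

Your cells may well relax too, but that can mislead you only if your answer depends on how many channels stay open. The reversal potential depends on which ions an open pore passes. Closing some channels shrinks the current without moving the voltage at which it changes sign.

Go ahead with poking as planned. Subtract the holding current, plot peaks against corrected voltage, interpolate each cell's zero crossing, and compare mutant with wild type.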